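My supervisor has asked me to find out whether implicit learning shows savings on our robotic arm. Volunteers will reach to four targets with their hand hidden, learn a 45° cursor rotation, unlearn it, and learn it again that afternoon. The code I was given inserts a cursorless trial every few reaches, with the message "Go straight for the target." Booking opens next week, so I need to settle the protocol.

Those cursorless trials worry me most. Whenever someone fails to switch, strategy enters the measurement: Δprobe ≈ Δimplicit + λ × Δaim, with λ the fraction retained. People recall their aim quickly the second time. If early aiming rose by 20° and 15% leaked, I would see 3° of false savings. Such leakage is inferred from methods disagreeing, rather than observed directly, but I can design around it.

1. I will remove the probes. In the rotation version, volunteers will report their aim before every reach in both exposures while trying to hit the target. Hand angle minus report gives implicit adaptation.

2. For a cleaner measure, I will run a version with the cursor clamped 15° off target for 80–100 four-target cycles per exposure. I will explain that they cannot steer it and should ignore it and reach straight.

3. Each exposure will end with ten no-feedback cycles aimed at the target. The preceding pauses must match, since about a quarter of adaptation fades within a minute.

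4. Leftover adaptation also imitates savings. Rotation washout gets at least as many veridical cycles as learning had. The clamp gets reversed until median hand angle stays within 5° of the target for six cycles, followed by at least thirty veridical cycles. One-minute breaks will expose any rebound.

5. That feedback can itself take a few degrees off later adaptation, so another group will get matched veridical practice before their first exposure. Without them, I cannot blame a decline on prior learning.

6. I will fix cycles 3–7 and the last ten as windows, test two-sided, and compare full curves by cluster permutation.

Under the clamp, I want steady reaction times, aftereffects near late-learning levels, and no admitted re-aiming. Findings vary by task, so I will compare my two versions and distrust any early gain that comes and goes with extra aiming.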